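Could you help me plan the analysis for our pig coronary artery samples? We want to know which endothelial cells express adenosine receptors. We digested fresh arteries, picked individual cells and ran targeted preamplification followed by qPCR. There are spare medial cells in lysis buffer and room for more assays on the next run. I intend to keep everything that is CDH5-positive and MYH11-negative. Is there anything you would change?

Run those medial cells before filtering. Preamplified endothelium can be faintly MYH11-positive throughout, so your rule could reject everything. That warning rests on sparse mouse data, so compare the two MYH11 distributions in your pigs.

If weak signal is widespread and clearly separated from muscle, draw the line halfway between the median Cts. Accept CDH5-positive cells with later or absent MYH11, setting borderline cells aside. Add ADGRF5, ADGRL4, LGR6 and MRGPRF, validating their specificity in pig. Accepted cells should generally express the first two and little of the last two.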